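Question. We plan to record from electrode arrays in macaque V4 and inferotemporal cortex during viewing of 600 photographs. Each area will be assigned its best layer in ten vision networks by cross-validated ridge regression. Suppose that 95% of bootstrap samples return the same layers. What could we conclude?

Model answer. Every repeat uses one analytical recipe. Whatever uncertainty that recipe contributes stays outside the error bars, so fine classifications look too secure. Likewise, splitting a drug's lifespan benefit into slower aging and lower baseline mortality can look decisive within one cohort and change in the next, although the overall benefit holds.

Here the constant is regression, which reweights units and can ignore features that the brain lacks. Representational similarity analysis (RSA) counts those features against a layer. We could conclude that regression's choices are stable, but not that V4 corresponds to a particular layer.

In human auditory fMRI, best layers can replicate almost perfectly yet shift between these metrics, so suspect the same in macaques. Assign layers by RSA too, using each area's population responses. Correlate relative depths between metrics, and within each metric between independent recordings. Much lower agreement between metrics would indicate metric dependence. Claim only what both support, which may be just that inferotemporal cortex matches deeper layers than V4.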